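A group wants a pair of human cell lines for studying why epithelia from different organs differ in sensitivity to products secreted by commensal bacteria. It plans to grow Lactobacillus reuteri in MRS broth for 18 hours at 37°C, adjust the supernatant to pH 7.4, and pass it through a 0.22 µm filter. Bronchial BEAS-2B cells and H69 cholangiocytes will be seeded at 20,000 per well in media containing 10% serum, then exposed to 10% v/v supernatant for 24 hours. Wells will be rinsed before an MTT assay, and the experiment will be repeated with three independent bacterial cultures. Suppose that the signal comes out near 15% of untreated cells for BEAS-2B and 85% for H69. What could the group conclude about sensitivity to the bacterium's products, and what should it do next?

A gap of 15% versus 85% would invite the reading that bronchial cells are more sensitive to L. reuteri products, but several other things could produce it.

Acidity and live bacteria are unlikely explanations, since you neutralize and filter. Rinsing largely removes the chance that the supernatant reduces MTT directly. Normalizing each line to its own untreated wells accounts for baseline metabolic activity, and agreement across three cultures would exclude one odd batch.

The broth is harder to dismiss. Treated wells receive 10% spent MRS, while untreated wells receive none. MRS contains acetate, ammonium citrate, polysorbate 80, manganese and concentrated digests before any bacterium grows in it, and neither neutralization nor filtration removes them. Diluting the culture medium by a tenth is unlikely to cause such a fall, but these ingredients could harm one line and spare the other. All three replicates would then agree, even if the bacteria contributed nothing.

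Nor does the tolerance of H69 show that the broth is harmless to BEAS-2B. Cholangiocytes normally face bile and might cope better with a surfactant, while serum can push BEAS-2B towards squamous differentiation and alter its sensitivity. Broth toxicity is only a possibility, but nothing in your design excludes it.

You could therefore conclude that neutralized spent MRS lowers the MTT signal much more in BEAS-2B than in H69 under these conditions. You could not yet attribute that to bacterial products or, with one immortalized line per tissue, to organ of origin.

Next, repeat the experiment in both lines with a dilution series of supernatant alongside matching dilutions of uninoculated MRS from the same batch, incubated, adjusted to pH 7.4 and filtered identically. Compare each supernatant dose with its own broth control. If broth reproduces the gap, the pair has not been shown to suit your purpose. If the gap persists at doses where broth is tolerated, you have evidence of differential sensitivity to bacterial products, which could include ordinary lactate.

I expect broth to explain at least part of the BEAS-2B loss, though I am only moderately confident. Run that comparison before adopting the pair.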